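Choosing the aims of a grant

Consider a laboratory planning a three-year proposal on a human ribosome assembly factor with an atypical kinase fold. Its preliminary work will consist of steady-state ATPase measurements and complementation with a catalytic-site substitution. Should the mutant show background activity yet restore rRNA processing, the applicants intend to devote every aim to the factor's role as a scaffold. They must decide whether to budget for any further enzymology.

Make the scaffold aims conditional on a single-turnover assay that includes bound ADP. Steady-state measurements can overlook one cleavage with retained products, and assembly may need no more than that. Human RIOK1 D324A, nominally kinase-dead, most likely performs such a cleavage, since its active site on matured 40S subunits contains density matching ADP and a phospho-aspartate.

Incubate alpha-labelled ATP with excess wild-type, mutant or binding-deficient protein, both alone and with particles. Denature aliquots over time, quantify total ADP, and follow free phosphate in parallel.

Mutant ADP above the binding-deficient control should change the applicants' minds about omitting catalysis. Their first experiment would then compare buffer, ATP and non-hydrolysable AMP-PNP on stalled wild-type and mutant particles. Processing stimulated by AMP-PNP would weigh against a hydrolysis requirement, with factor release needing its own measurement.

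Conversely, catalysis can be called dispensable for processing if only wild type exceeds the control and the mutant rescues at native abundance without endogenous protein. Keep enzymology in the budget until both conditions are met.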